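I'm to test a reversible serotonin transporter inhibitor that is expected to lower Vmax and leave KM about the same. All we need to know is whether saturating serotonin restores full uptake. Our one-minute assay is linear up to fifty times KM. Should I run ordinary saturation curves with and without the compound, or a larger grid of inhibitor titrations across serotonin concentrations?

Uptake levelling off with time would distort the rates, but the assay is linear over my range. I do recognise a pattern that invites overinterpretation. Substrate can push a carrier into the conformation a blocker likes best. Serotonin does this for inward-preferring compounds, cutting IC50 perhaps threefold while a noisy KM appears unmoved.

That may well happen here, but it would mislead me only if I claimed a precise mechanism or a constant potency. I'm asked whether the block can be overcome, and pure noncompetitive, mixed and uncompetitive inhibition all answer no. I'll run the ordinary saturation curves out to their plateaus and compare Vmax. A clear reduction will mean that serotonin cannot restore full uptake.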